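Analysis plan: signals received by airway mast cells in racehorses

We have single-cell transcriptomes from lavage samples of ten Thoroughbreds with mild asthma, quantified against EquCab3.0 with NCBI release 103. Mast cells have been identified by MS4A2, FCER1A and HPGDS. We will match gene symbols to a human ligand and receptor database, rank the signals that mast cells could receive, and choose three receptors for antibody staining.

Gene identities will be checked before scoring. Tryptase appears to be named RET in this annotation, so matching symbols could turn an abundant protease into a convincing receptor candidate. We will review the highest fold-change mast cell markers and align the reference proteins of surprising entries, including RET, with human tryptases. High homology, a conserved histidine, aspartate and serine triad, and a length near 275 residues (true RET is near 1,100) will justify reassignment, although the evidence is indirect. Any such row will be remapped to tryptase and excluded from the receptor list.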